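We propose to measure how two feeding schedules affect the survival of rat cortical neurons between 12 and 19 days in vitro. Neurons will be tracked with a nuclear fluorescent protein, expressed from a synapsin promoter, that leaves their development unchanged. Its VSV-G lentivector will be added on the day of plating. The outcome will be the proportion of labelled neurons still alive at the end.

Delivery can be limiting when vector must be added to established cultures, and hyaluronidase given with it then increases the fraction of neurons reached. Here only the observations begin late. The vector goes in at plating and early expression is harmless, so there is no reason to add an enzyme.

We will apply the usual vector dose and maintain all wells identically until day 12. After confirming labelling, we will randomly assign sister wells to the two schedules and photograph fixed fields. The same fields will be imaged daily through day 19, with death scored under preset criteria by someone unaware of the assignments.

For each well, survival will be the number of tracked neurons alive on day 19 divided by the number identified on day 12. Wells will be averaged within each schedule and independent preparation. We will report the mean paired difference between schedules with its confidence interval. The study will proceed with standard transduction at plating.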